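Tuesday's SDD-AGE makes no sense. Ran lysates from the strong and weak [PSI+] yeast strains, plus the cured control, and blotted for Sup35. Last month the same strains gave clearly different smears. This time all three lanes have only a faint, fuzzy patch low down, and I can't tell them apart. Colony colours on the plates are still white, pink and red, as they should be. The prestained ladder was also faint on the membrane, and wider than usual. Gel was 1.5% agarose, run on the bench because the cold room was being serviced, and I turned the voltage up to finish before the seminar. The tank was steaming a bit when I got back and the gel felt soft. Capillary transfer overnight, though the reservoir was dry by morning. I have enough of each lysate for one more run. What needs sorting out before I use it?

The gel almost certainly overheated. Sup35 polymers survive SDS at room temperature but fall apart when hot, leaving all three lanes with monomer. Heat also explains the soft gel and broad ladder, while the dry reservoir probably weakened the transfer. Your colony colours say the strains are fine.

Use a fresh 1.5% gel and fresh TAE, both with 0.1% SDS, and check the buffer dilution, since overly concentrated buffer runs hot. Run at about 3 V per cm between the electrodes, in the cold room or with the tank in iced water. Check it every 20 minutes or so, and lower the voltage if it feels warm.

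For the transfer, use plenty of TBS and a tall stack of dry towels, cover the reservoir with cling film, and make sure the wick cannot touch the towels directly. Rehearse the run and transfer with ladder alone, which should come through clearly.

Keep the lysates at -80°C until then. Thaw them on ice and incubate in 2% SDS sample buffer for 5 to 10 minutes at room temperature, without boiling. If they have sat in the warm or been repeatedly thawed, make fresh ones with protease inhibitors, and start backup cultures now in any case. You should see the weak strain's smear above the strong strain's, with only monomer in the cured control.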